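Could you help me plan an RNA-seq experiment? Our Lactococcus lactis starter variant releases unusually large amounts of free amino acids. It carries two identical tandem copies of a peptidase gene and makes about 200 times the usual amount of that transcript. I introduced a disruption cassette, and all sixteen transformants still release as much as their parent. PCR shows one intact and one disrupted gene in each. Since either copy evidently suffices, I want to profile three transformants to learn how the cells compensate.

Hold the sequencing until you know which copy each clone lost. Identical copies can yield knockouts at very unequal rates, so all sixteen may retain the copy that does nearly all the work. There might be no compensation to find. Duplication alone predicts twice the transcript, so your 200-fold excess suggests unequal copies.

Run two PCRs on every clone. Pair a primer beyond the insertion site with one upstream of the whole duplication for copy one, and with one spanning the junction between repeats for copy two. The cassette enlarges the affected product. Confirm that the duplication remains.

If both mutant classes appear, compare their amino acid release, then profile independent clones of each beside the parent.

If only one appears, you know only that the disrupted copy is dispensable in your assay. Try a homology arm specific to the missing copy's position, although success is uncertain. Meanwhile, compare promoterless, native-promoter and junction-plus-promoter reporters, checking growth. A stronger junction signal would implicate copy two, but only its disruption can prove it necessary.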